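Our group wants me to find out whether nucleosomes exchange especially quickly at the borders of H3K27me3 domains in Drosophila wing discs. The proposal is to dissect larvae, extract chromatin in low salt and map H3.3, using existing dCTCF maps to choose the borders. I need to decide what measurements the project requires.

H3.3 will only tell me about enrichment. In cultured S2 cells, its averaged low-salt signal crests at dCTCF borders and several other kinds, just where new-histone labeling sags, while at GAGA factor sites both increase. I can't assume that discs share the mismatch, but I can't assume H3.3 reports speed in them either.

I'll sort borders by nearby proteins and compare average H3.3 with metabolic labeling from discs, including the flanks and displaying nucleosome density alongside. An H3.3 rise without a labeling rise won't count as faster exchange. I'm adding labeling and density to the proposal.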